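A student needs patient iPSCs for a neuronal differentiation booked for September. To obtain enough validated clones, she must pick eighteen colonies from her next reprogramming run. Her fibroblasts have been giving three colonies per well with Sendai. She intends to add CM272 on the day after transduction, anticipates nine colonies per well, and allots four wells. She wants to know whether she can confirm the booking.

Question 1. Does her forecast justify confirming?

It does not. She has borrowed a gain seen with lentiviral and episomal delivery. Given after Sendai, CM272 can eliminate colonies, leaving nothing to differentiate. It induces an interferon response that probably prevents the vector from replicating its RNA. The drug helps the reprogramming factors reach chromatin, so it is useless once their source is gone.

Question 2. Would twelve treated wells protect the date, and what should she do?

They probably would not, since every well shares the same cause of failure. She should leave out CM272 and plate 18 ÷ 3 = 6 wells plus her normal reserve, then book according to her usual timeline. Alternatively, she could treat after episomal transfection and confirm once that workflow is producing clones.

Question 3. Could she rely on treating first and washing the drug out?

She could not, because that schedule is untested and antiviral genes are already active after 48 hours of exposure. Evidence on the whole interaction is slight, so a small side pilot tracking vector RNA and viability against vehicle is reasonable. September should depend only on untreated wells.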